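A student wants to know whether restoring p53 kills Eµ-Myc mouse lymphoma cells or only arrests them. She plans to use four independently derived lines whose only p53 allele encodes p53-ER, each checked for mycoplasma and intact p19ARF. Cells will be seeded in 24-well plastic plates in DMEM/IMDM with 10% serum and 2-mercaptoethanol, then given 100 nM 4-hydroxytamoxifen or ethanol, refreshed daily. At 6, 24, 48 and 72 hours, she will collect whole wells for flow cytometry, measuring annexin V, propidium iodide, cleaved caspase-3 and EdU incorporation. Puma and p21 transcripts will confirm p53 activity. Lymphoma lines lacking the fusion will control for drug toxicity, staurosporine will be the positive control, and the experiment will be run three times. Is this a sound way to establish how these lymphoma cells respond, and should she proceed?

Killing and arrest both leave fewer cells in a well, so I want to know whether these measurements can tell them apart. Annexin V reports exposed phosphatidylserine, propidium iodide reports leaky membranes, and cleaved caspase-3 reports the apoptotic machinery. If p53 only arrested the cells, she should see intact, caspase-negative cells that stop incorporating EdU. Dying cells also stop making DNA, but the accompanying death markers prevent that from being mistaken for pure arrest.

Could death appear without p53 being responsible? Myc-driven lymphoma cells die readily from handling or crowding, but the ethanol wells reveal that background. Hydroxytamoxifen toxicity is unlikely at 100 nM, and the lines lacking the fusion test it directly. Annexin can bind some living B cells, though caspase cleavage and membrane permeability provide independent checks. I also considered oestrogens in serum and phenol red, but the modified receptor domain normally used in this fusion responds poorly to them.

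Could real killing be hidden? Collecting whole wells retains the dead cells, and these cultures should lack the macrophages that clear them in tissue. Apoptosis may be rapid, with corpses later breaking into debris, but the six-hour and 24-hour samples should catch it before resistant survivors take over. Loss of p19ARF could weaken the signal that activates restored p53, and she has checked for that. Puma and p21 induction will expose a nonfunctional fusion, while staurosporine shows that death is detectable.

Finally, plastic wells lack the stromal survival signals of a lymph node, so the balance might differ in a mouse. That limits how far the answer extends, but her question concerns the response of these cells, and four independent lines guard against one culture's peculiarity.

I think she should proceed as planned. I am quite confident that the risk of confusing death with arrest is low, because each outcome has its own positive signature and the existing controls cover the plausible alternatives.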